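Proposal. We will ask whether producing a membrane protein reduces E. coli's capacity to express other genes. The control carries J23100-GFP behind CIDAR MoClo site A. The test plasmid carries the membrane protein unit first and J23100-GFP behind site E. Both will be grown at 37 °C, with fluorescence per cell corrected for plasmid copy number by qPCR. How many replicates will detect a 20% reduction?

Review. Unequal plasmid dosage would be most readers' objection, but your qPCR correction covers it.

My concern is that a tiny regulatory part has different neighbours in the two groups. Wherever the machinery that reads a part also touches adjoining DNA, the joint becomes an experimental variable, and replication cannot average it away.

Your joint is the scar just upstream of the -35 box. J23100 is about 12.5-fold weaker behind E than behind A, probably because RNA polymerase contacts that region. Even a harmless membrane protein would thus appear to cut capacity by about 90%, and more replicates would only make the false conclusion more convincing.

Remove this four-base difference before choosing a sample size. The simplest course is to keep GFP behind A in both plasmids and put the membrane protein second, checking that it is still produced. If the order is fixed, do not rely on a spacer designed to be neutral, since these behave unpredictably. Screen about two 96-well plates of random 36-base spacers behind E, without the membrane protein, for a match to the original control. Retest and sequence one, use it in both plasmids, and calculate replicates from the variation among independent cultures of those constructs.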